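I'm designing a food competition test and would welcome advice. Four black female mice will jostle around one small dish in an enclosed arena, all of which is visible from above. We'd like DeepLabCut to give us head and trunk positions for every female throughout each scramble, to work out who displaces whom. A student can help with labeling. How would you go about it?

The scramble is where multi-animal DeepLabCut will lose keypoints. With the same four females always present, you can get more right by adding a second stage. Hand-correct the first tracker's identities and stamp two of each female's tracked points onto the footage in her own color. Use that footage to train a single-animal EfficientNet_b0 project with individual-specific parts, like `green_head` and `pink_head`.

Have your student annotate scrambles reserved for testing. Score each pipeline as correct points over all true points, and count misplacements separately, since they sometimes increase. Take the second stage if it scores better with acceptable misplacements.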